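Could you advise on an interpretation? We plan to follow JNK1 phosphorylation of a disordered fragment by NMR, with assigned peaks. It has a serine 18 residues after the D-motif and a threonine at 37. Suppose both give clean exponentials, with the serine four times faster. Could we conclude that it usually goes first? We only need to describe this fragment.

Your sites differ in both location and chemistry, and when two properties vary together, one easily gets credit for the other's work. With JNK1, downstream order can reflect serine's advantage over threonine, and the flanks, far more than distance. Position counts chiefly by suppressing upstream sites. Other labs report mixed results, so check that explanation if you ever need one.

That confusion only harms a claim about why a site leads, or a prediction for another construct. You are asking which site leads in the very molecule being measured, and either cause gives the same answer.

So yes. Fit each curve to 1 − exp(−kt) as usual and report both rates. For independent sites, a fourfold ratio means that about 80% of molecules are modified at the serine first.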